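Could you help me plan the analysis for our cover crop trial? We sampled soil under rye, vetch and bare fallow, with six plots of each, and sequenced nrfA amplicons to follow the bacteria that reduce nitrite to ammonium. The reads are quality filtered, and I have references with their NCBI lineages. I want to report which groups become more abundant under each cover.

Relabel the references first. Because nrfA clades cut across phyla, ordinary lineages split the classifier's votes and can strand many OTUs at Bacteria. Assign each reference copy to a published clade using a protein tree, then attach that clade to every rank, as in `CladeX_Bacteria;CladeX_Phylum;` down to genus. Classify against these labels and report each responder's clade and deepest supported taxon. Make the OTUs with OptiClust at 97%, as greedy clustering can blur both names and cover crop effects. Evidence on naming accuracy is thin, so verify key responders on the tree.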